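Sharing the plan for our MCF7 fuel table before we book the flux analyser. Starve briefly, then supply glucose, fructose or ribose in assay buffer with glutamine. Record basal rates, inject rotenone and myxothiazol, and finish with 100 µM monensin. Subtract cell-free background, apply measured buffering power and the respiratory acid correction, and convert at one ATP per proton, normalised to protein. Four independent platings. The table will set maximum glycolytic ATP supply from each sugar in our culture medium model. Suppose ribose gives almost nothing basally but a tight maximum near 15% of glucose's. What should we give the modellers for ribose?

Converting at one ATP per proton assumes that the acid is lactic acid made from the supplied sugar. Ribose can reach glycolysis through ribokinase and the pentose phosphate pathway, with three riboses giving five lactates and five net ATP, so the conversion factor itself is reasonable. Carbon dioxide from glutamine is covered by the respiratory correction and should be small after rotenone and myxothiazol. Cell-free wells account for drift and any pH mismatch in the injections.

The pattern is still odd. Ribose supports almost nothing basally, which suggests limited uptake or phosphorylation, and raising ATP demand would not readily lift such a limit. Respiration could be masking a small capacity, but that should begin to appear when the respiratory inhibitors go in, before monensin.

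Monensin is added to make the sodium pump consume ATP, but it admits sodium by exchanging it for protons. At 100 µM in a sodium-rich buffer, it can therefore move acid out of cells with no glycolysis at all. This requires cells and their ion gradients, so cell-free subtraction misses it. The flux is finite but could matter over a short measurement, especially when the peak is taken as the maximum. Glycogen remaining after brief starvation could add some real lactate that owes nothing to ribose. Both contributions might be minor beside glucose yet account for the whole ribose signal, and both would reproduce tightly across platings.

The 15% is thus more likely to be mostly background than ribose capacity, although the present design cannot establish the split. The modellers should receive ribose as no demonstrated glycolytic ATP supply, provisionally zero. The run should include cells with glutamine but no sugar, given identical injections, and a nonzero value should be entered only for the excess of ribose over those wells, confirmed by a matching excess of lactate.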